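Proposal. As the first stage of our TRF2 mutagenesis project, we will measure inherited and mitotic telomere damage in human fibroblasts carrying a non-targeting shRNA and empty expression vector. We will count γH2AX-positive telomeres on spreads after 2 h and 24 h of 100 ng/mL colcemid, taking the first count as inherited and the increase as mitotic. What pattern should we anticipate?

Review. This design uses elapsed time to tell two sources of damage apart, which works while the second source is slow to start. Certain TRF2 substitutions probably make it start sooner, so that mitotic foci enter the 2 h count and pass for inherited ones. That requires an altered protective protein, however, and the cells in this stage have neither a mutant nor a knockdown. Their shelterin is intact, so the usual lag of about four hours applies.

Anticipate few foci at 2 h and a clear rise by 24 h. Proceed as written, assigning the early count to interphase and the difference to mitotic arrest.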